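A chemist linking a sugar to an alcohol through phosphate would naturally assume that pyridine, the standard solvent, will leave the sugar intact. With reactive sugars, however, it can displace the activated phosphorus group and attach itself instead. Bulkier 2,6-lutidine hinders that attack. A modest side reaction becomes a major one when the medium supplies its reagent in enormous excess.

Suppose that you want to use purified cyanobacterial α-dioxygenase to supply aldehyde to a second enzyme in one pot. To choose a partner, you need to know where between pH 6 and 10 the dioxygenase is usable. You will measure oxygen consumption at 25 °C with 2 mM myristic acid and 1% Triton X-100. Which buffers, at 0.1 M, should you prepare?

The buffer surrounds the enzyme as pyridine surrounds the sugar, and can likewise cost you product, although here the mechanism is unknown. These enzymes can lose much of their activity in phosphate and some sulfonate buffers, such as PIPES. A universal mixture can depress rates about tenfold at pH 7 and abolish them elsewhere, leading you to reject perfectly good alkaline partners. The chemist needs only one replacement solvent, but you need several buffers to span the range.

1. Prepare separate 0.2 M stocks, titrated at 25 °C: acetate at pH 6, Tris–HCl at 7–9 and glycine–NaOH at 9–10. Use them at 0.1 M.
2. Compare Tris and glycine at pH 9, treating any jump as a buffer effect.
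3. If the partner needs another buffer, add it to the Tris assay at matched pH and ionic strength. Reject it if rates fall beyond replicate scatter as its concentration rises.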